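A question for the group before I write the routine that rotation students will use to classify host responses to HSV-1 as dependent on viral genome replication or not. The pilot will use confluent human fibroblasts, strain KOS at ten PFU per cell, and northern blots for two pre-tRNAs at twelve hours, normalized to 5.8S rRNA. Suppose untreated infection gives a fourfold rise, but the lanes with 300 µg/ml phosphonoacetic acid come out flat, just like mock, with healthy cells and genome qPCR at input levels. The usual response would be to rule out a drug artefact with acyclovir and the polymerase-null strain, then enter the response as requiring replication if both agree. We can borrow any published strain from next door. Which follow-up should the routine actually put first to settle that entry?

Healthy cells argue against gross toxicity, and input-level genomes show that the block worked. Stable 5.8S rRNA is also unlikely to shift enough to hide a fourfold rise. An off-target effect of phosphonoacetic acid remains possible, and acyclovir and the polymerase-null strain would address it. But what would we learn if they agreed? All three arrest infection at essentially the same stage, with early proteins made, immediate-early expression turned down and few templates. They could all be flat because the response needs DNA synthesis, or because it needs a large dose of something that replication normally amplifies.

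So we want a strong viral stimulus without replication. We could add much more polymerase-null virus, but ten PFU per cell already infects nearly every cell, and approaching the replicated genome number would bring a heavy load of virion proteins too.

What if we block infection earlier? We might expect an even weaker stimulus, since fewer genes are expressed. However, ICP4 both activates early genes and represses immediate-early ones. Without it, the virus makes no new genomes yet overproduces ICP0, ICP22 and ICP27 for hours. Those proteins alter host transcription and RNA processing, so they could plausibly raise pre-tRNAs where a polymerase block does not.

We cannot say that they will, but this experiment can overturn the entry in a way the usual pair cannot. A rise would show that the response can occur without replication, even if replication normally helps drive it. A flat result would make dependence more credible, and the polymerase-null strain would then be worth running.

I am fairly confident that we should put a KOS-derived ICP4-null mutant first, beside mock and wild type at the same multiplicity and time. We should confirm by qPCR that its genomes stay at input, since stocks grown on complementing cells can contain rescued virus.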